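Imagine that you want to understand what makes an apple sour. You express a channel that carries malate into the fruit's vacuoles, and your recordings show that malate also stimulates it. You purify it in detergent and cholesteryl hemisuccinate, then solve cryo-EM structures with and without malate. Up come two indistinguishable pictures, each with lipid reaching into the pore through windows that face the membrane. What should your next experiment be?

Purify it again, leaving out the cholesteryl hemisuccinate. Succinate resembles malate, you see. With its sterol parked in a window, the additive can occupy malate's arginines and apparently hold the pore plugged in both samples. Extra malate may lose that contest, because the additive concentrates in micelles. So image the new protein with and without malate, and sort particles by pore and lipid density, imposing no symmetry. We know this from just one channel, which is why you test it. Only if nothing changes should you turn to bilayers and voltage.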